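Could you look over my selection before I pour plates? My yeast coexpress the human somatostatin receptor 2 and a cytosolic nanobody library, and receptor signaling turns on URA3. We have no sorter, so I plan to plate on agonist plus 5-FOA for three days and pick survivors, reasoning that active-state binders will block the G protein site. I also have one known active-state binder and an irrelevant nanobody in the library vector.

Check the direction first, because 5-FOA could kill your best clones. Coexpressed stabilizers can apparently chaperone enough receptor to the surface to outweigh G protein competition, raising stimulated output without raising baseline. Other pairs inhibit, and the evidence is limited.

Compare your binder and control from zero to maximal agonist, using graded selection so growth does not saturate. If the binder inhibits, proceed. If it enhances, select for stronger growth with agonist and no uracil, then discard clones that outgrow the control without agonist. If the result is unclear, run both selections separately.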